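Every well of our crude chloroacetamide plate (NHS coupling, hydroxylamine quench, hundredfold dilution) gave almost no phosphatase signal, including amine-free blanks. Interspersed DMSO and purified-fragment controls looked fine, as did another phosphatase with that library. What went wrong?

My best bet is that this particular phosphatase doesn't tolerate the hydroxylamine quench. The amine-free blanks show that library products aren't needed, while the healthy controls argue against bad enzyme or dispensing. Detection interference is also unlikely if the other phosphatase used the same readout.

The blanks contain other reagents too, so there are three main suspects:

- The likeliest is leftover hydroxylamine, especially if your readout is intact mass. It can cost one protein its signal, possibly by destabilising it, while sparing a close relative. It can also generate peroxide with air and trace metals, and cysteine phosphatases differ in their sensitivity to oxidation. Omit it or switch to amine scavenger resin.
- A small electrophile made by the quench may be responsible, especially if you're measuring activity. Hydroxylamine consumes the activated ester but leaves its reactive chloride, giving chloroacetohydroxamic acid, while hydrolysis gives chloroacetate. These can alkylate a catalytic cysteine, and hydroxamates can also bind catalytic metals. Use less ester and remove the excess with resin.
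- Active ester may have survived, especially if the hydroxylamine was old or its hydrochloride wasn't neutralised. In that case, use fresh, neutralised reagent and confirm that the ester has gone.

One plate should separate these. At the concentrations carried into your assay, test hydroxylamine alone, NHS alone, your coupling base, ester hydrolysed in buffer, freshly quenched ester, an unquenched amine-free blank and the original blank. Run threefold dilutions with your usual preincubation, and include the tolerant phosphatase. Check the final pH too.

If hydroxylamine alone lowers the signal, drop the quench for this enzyme. Protection by catalase points to peroxide. If freshly quenched ester lowers it but hydroxylamine doesn't, blame an ester-derived product. If only the original and unquenched blanks do, suspect an incomplete quench. Intact mass can confirm modification, with about +73 Da from the hydroxamic acid, +58 Da from chloroacetate or +76 Da from active ester.

If hydroxylamine is the cause, remake the plate and screen it unquenched, provided the unquenched blank preserves the signal and leaves the protein mostly unmodified. Leftover ester can acylate protein, so keep those blanks on the plate, reject multiple labelling and confirm hits with purified compounds. Don't infer selectivity by comparing quenched and unquenched screens.

You may also be able to rescue the existing library at a dilution where the blank retains at least 80% of the control signal, provided a known inhibitor spiked into that blank still shows up. Otherwise, remake it with resin cleanup or screen purified compounds against this enzyme. Don't score any hits from the current run.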